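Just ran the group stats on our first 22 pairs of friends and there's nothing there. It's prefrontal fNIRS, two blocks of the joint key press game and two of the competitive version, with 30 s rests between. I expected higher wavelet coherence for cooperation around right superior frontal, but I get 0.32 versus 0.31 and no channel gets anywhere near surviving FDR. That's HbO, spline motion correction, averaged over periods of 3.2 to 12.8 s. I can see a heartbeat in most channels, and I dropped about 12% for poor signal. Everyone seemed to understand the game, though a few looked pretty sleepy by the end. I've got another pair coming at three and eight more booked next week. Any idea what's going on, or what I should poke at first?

My best bet is a small effect buried in noise. Unrelated signals often give coherence around 0.3, and any effect in friends may be weak.

First check triggers and alignment between recordings, ideally before three. Then compare response times across games. Pairs can win cooperation just by both reacting fast, making it much like competition. Not all do, so look for equally fast presses in both games.

Next compute task minus rest for real and shuffled pairs. If both rise equally, shared task timing probably explains it. If neither rises, inspect the coherence plots around your trial period and try wavelet motion correction, since spline can leave spikes. Also see whether partners' press times converged during cooperation, and whether sleepy later blocks dilute the effect.

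Run the booked pairs unchanged, apart from a chat between games to wake them up. Before analyzing them, choose one right superior frontal region to test, and label any reanalysis exploratory. If it stays flat, report the null with its confidence interval. If many raced, pilot a smoothly narrowing win margin for fast presses next study, telling players only that speed makes it harder. That may not raise coherence.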